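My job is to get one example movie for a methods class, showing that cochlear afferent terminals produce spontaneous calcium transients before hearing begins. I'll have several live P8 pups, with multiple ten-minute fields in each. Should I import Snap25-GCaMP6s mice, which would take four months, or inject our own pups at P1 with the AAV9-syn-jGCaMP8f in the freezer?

Small terminals and a recently delivered reporter suggest a faint signal, in which lesser events get buried. That is probably why this virus shows only around a tenth of the transients seen in GCaMP6 transgenics. If I needed a baseline rate, I'd import the line.

But missed events mislead only when the conclusion rests on a count or on silence. Mine rests on one clear transient, which stays real however many others go unseen. Even with virus, nearly half of hair cells should have a detectably active terminal, and I'll have many to choose from.

I'll use the virus. I'll inject at P1, open the apical bone at P8 with the duct intact, record the planned fields, correct for movement as usual, and pick a clear example.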